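Does intact machinery mean working machinery? In permeabilized murine leukemia virus particles, GTP and UTP stabilize the core but, unlike ATP or CTP, do not restore full DNA synthesis. The reason is unknown. Anyone judging reactions by surviving cores would approve mixtures that make little DNA. More generally, verifying a prerequisite overestimates performance if something else can still go wrong.

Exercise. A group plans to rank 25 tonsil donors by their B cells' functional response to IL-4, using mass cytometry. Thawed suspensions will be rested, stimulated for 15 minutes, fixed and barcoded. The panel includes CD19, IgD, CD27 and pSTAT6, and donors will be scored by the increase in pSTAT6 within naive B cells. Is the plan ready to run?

Solution. The score verifies a prerequisite, while the conclusion is about performance. Phosphorylated STAT6 matches the stable core, and target-gene induction matches DNA synthesis. A donor whose cells achieve only the first would be placed too high, whichever instrument records it.

Although the cases share no mechanism, one is known for IL-13 responses in blood B cells. A truncated IL-13Rα1 isoform, whose abundance differs between people, produces pSTAT6 while inhibiting later outputs. For tonsil cells given IL-4 this remains a suspicion, and the mismatch may be smaller, because IL-4 can bypass that chain through the common gamma chain receptor.

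The plan needs a next-day arm. Culture purified B cells with and without IL-4, piloting 20 ng/mL and lower doses to avoid saturation. At about 24 hours, subtract the untreated from the treated percentage of live naive B cells expressing CD23. Rank on this value, and plot it against pSTAT6, which should reveal any donors whom phosphorylation overrates.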